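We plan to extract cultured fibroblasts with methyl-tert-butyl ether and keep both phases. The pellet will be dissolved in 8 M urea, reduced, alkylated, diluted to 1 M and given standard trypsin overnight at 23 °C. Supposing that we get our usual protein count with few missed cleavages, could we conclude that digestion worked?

Best answer. Yes, though solvent-precipitated protein invites a pause. An enzyme shut out of a dense mass leaves the contents unmeasured. That may be why protein aggregated on silica beads yields 20–25% fewer identifications overnight than with rapid trypsin at 60 °C, while showing fewer missed cleavages. The score ignores whatever stays behind.

For that to happen, the protein must still be clumped when the enzyme arrives. Yours will have been dissolved in urea, and overnight digestion works well on such pellets. Your count and cleavage score would together indicate a sound digest. Dilute to 1 M, digest overnight at the usual 1:50, then acidify and desalt.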